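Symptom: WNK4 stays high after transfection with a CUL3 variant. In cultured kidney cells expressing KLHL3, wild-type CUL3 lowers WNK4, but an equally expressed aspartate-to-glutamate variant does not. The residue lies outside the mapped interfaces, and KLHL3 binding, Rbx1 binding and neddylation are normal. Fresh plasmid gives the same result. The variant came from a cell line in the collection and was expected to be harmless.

Possible cause: The ligase assembles but captures WNK4 poorly. Conservative substitutions can do this, although the evidence is sparse, and none of those three checks would detect it.

Action: Briefly block the proteasome to level WNK4 inputs, then immunoprecipitate KLHL3 from vector, wild-type and variant samples. Compare WNK4 per unit of recovered KLHL3. Next, silence CUL3 and KLHL3 separately in the source line and several wild-type lines. Reduced binding, together with no WNK4 rise in the source line alone despite effective silencing, supports defective recruitment. If binding is normal, examine ubiquitin transfer.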